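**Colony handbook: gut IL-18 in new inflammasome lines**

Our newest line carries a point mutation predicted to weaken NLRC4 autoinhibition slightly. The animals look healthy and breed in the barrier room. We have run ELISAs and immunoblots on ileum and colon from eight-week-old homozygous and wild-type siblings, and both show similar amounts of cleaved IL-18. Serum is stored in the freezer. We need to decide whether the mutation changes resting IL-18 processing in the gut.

Compare the genotypes germ-free, with barrier-housed groups alongside. Normal flora can drive enough IL-18 to cover a mild effect, however well siblings are matched.

1. Assay the stored serum, because an elevation helps justify months of rederivation.
2. Request heterozygous embryo transfer into germ-free fosters, then intercross. Removing microbes strips away most wild-type IL-18 and can leave the mutant's output exposed. Antibiotics deplete incompletely and are an untested substitute.
3. Monitor isolators by culture and 16S PCR until harvest, since contamination can restore the background.
4. Match all four groups for age and sex, sizing them from pilot variance. Barrier groups catch effects that require microbes.
5. Snap-freeze flushed, weighed, whole segments, since isolated epithelium may show only precursor.
6. Assay everything together per milligram and blot individual mice. Only a stronger 18 kDa band supports increased processing.
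7. Test the germ-free genotype difference minus the barrier difference in each segment, because this measures masking.
8. Confirm that germ-free wild types have far less IL-18 than barrier wild types, because support for this approach comes from just one line.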